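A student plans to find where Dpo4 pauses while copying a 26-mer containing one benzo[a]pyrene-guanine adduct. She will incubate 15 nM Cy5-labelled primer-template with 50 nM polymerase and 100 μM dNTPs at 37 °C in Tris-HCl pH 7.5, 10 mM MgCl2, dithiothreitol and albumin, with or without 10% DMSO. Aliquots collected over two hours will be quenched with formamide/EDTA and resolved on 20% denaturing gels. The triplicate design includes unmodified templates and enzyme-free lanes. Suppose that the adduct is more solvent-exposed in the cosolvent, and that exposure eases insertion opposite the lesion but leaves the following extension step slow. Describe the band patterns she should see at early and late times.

I start with what makes a band: a product accumulates when the next addition is slow. Slow insertion leaves primers ending one base before the adduct, while slow extension leaves them ending opposite it. With enzyme in excess, much of the primer should reach these positions quickly.

Could DMSO confuse this by changing the enzyme or melting the duplex? It would need to alter synthesis enough to hide a change at one position. Dpo4 is robust, and 10% DMSO lowers melting temperature by only roughly five or six degrees. The unmodified templates would also reveal any general effect, so I doubt this matters.

Early on, I expect a strong band one base before the lesion without DMSO, with a weaker band opposite it. With DMSO, the first band should fade sooner and the band opposite the lesion should build faster, so the main pause moves forward by one nucleotide. Late on, the DMSO lanes should retain that second band, while the aqueous lanes show more of both pauses. Full-length product should appear slowly in both, perhaps somewhat sooner with DMSO, but still limited by extension. Unmodified templates should be completed within minutes, and enzyme-free lanes should show only primer.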